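Anyone pelleting the vesicles released by cells would expect the pellet's RNA to be vesicle cargo. In flavivirus-infected cultures, however, virus particles come down too. Moderate heat with an RNA-digesting enzyme removes their RNA, while the hardier vesicles survive.

Biofilm researchers face something similar. Slow flow through a growth chamber leaves unattached cells lying on the surface, where they are imaged as biofilm. A stronger flush of every channel reveals which cells really hold on.

Both measurements absorb bystanders into the object of interest, and both remedies remove the bystanders while sparing that object.

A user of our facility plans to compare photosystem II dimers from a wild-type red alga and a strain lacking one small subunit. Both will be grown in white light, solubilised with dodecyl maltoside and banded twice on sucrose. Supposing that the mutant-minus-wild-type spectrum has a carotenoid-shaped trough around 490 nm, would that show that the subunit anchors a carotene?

Here the band corresponds to the pellet or chamber, and adhering carotenoid to the virus or settled cells. More of it in the wild type would suggest an anchoring role that doesn't exist. Heat offers no safe distinction here, so the flush is the better guide.

Cyanobacterial photosystem I can carry unequal loose carotenoid through two gradients, imitating mutation effects at 350–520 nm. For photosystem II this is a suspicion, which we recommend testing. Record the difference, then run both samples together on another 10–30% gradient in their usual mild buffer. Collect the dimers and compare differences before and after. Disappearance of the trough with a steady chlorophyll difference indicates loose pigment, whereas a changed chlorophyll difference suggests damage. Report both stages, and assign the trough to integral carotene only if it persists and pigment analysis agrees.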